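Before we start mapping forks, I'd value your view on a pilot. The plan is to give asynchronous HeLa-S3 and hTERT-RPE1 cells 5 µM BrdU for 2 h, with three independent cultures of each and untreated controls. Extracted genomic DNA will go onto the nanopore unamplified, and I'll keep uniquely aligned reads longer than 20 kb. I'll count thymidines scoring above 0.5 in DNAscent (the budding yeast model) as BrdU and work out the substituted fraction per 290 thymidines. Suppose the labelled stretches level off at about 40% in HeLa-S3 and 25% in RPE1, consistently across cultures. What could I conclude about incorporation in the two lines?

The main question is whether a caller trained on yeast transfers to human DNA. It reads the current from a few neighbouring bases, so the species matters only where that local chemistry differs. Budding yeast lacks CpG methylation, whereas your unamplified DNA retains it, and HeLa-S3 and RPE1 have different methylomes. Methylcytosine could therefore disturb calls at nearby thymidines.

However, CpGs make up only about 1% of human dinucleotides, so I'd roughly estimate that 5% of thymidines lie close enough to be affected. Only some would be miscalled, and only the difference between the lines could create a gap. That falls well short of 15 percentage points. Your untreated controls also carry each line's methylation, so they will reveal false positives directly.

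The 0.5 threshold could also miss some BrdU or spill calls onto adjacent thymidines. This might shift the absolute percentages, but both lines have essentially the same sequence contexts and go through the same caller. Explaining your result would require about 1.6 times the sensitivity in HeLa-S3, and there is no good reason to expect that.

Provided the controls show the expected low background, you can conclude that HeLa-S3 incorporates more BrdU into nascent DNA under these conditions, at roughly 40% of thymidines against 25% in RPE1. Because you are comparing plateaus within labelled stretches, a larger S-phase fraction would not explain it, although the data won't distinguish uptake, thymidine kinase activity and competing dTTP pools as causes. Both levels should give useful contrast for developing your fork mapping.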